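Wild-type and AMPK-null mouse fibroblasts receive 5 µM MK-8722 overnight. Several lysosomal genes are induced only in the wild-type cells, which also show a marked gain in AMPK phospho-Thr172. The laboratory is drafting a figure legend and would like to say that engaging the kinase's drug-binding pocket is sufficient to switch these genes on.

**Question 1: What explanation does the null line leave open?**

Energy stress could be contributing. At a few micromolar, much of the Thr172 response to MK-8722 can depend on AMP, and by 10 µM respiration can suffer. Deleting AMPK removes the AMP-driven and direct routes together.

**Question 2: Which experiment matters most now?**

The laboratory should repeat the expression measurement at the minimum effective dose. To find it, span 0.1 to 10 µM under the same overnight conditions, include a phenformin stress control, and take the first dose at which phospho-ACC and phospho-raptor are strong while phospho-Thr172 resembles vehicle. The usual guide of 1 µM or less derives from short incubations and may shift overnight.

**Question 3: How can a remaining Thr172 increase be interpreted?**

It signals possible stress, but bound drug can also protect the phosphate from removal. Compare cells expressing wild-type γ1 with cells expressing AMP-insensitive γ1 R299G. Direct responses should survive the substitution, whereas those driven by AMP should weaken.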